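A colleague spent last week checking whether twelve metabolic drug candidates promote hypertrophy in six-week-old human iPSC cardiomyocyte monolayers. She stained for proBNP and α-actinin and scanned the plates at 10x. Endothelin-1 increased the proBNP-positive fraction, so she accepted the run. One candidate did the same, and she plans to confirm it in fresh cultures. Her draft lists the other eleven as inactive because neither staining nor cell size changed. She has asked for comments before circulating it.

These images register a response only when gene activation yields enough retained peptide or structural change to see. In human iPSC cardiomyocytes, NPPA or NPPB mRNA can double or even quintuple without either. Endothelin-1 is strong enough to show up anyway, so its success does not support the eleven inactive calls.

She should run qPCR for both genes on all twelve candidates after 24 serum-free hours at nontoxic concentrations. Alongside vehicle and endothelin-1, she needs a moderate stimulus such as 10 nM bryostatin-1. Subtracting the mean ACTB and 18S Cq from each target gives ΔCq, and 2^−(ΔCq treated − ΔCq vehicle) gives induction. Replicate wells should be averaged within each of four or five differentiations.

A candidate earns the inactive label only if both controls work and both genes' upper confidence bounds stay under a cutoff based on vehicle noise (1.5-fold is an untested starting value). Borderline candidates need repeating.

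Imaging may perform better in her line, as little is known about that, but it must reliably detect bryostatin-1 before it excludes anything.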